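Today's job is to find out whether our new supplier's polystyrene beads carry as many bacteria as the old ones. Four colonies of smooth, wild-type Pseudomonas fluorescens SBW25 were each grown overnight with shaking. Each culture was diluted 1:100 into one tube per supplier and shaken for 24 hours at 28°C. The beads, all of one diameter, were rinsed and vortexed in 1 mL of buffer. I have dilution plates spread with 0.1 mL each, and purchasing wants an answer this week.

Can I take a total count at face value? I would hesitate with a wrinkly matrix overproducer such as a wspF mutant. Cells that shed that expense can spread during a single shaken overnight, leaving a sizable smooth minority even on the beads. That calls for separate counts of each colony type in the inoculum and the harvest.

These cultures, however, are the smooth wild type. They have no costly overproduction to escape, and smooth colonies are exactly what went in. Ordinary totals answer the question, so I will proceed as usual.

1. For each bead, I will choose a dilution with about 30 to 300 well-separated colonies and count them all.
2. I will calculate colony-forming units per bead as colonies × dilution factor × recovery volume / plated volume. With these volumes, that reduces to colonies × dilution factor × 10. The beads are the same size, so no adjustment for area is needed.
3. I will average any duplicate plates from one bead, then take the base-ten logarithm. Duplicate plates improve precision but are not independent cultures.
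4. Within each starting culture, I will subtract the old supplier's log count from the new supplier's. Pairing this way accounts for differences among the overnights.
5. I will calculate the mean and standard deviation, s, of the four differences. The 95% confidence interval is the mean ± 3.18 × s / 2.
6. I will raise ten to the mean and to both limits to express the result as a ratio of new to old.

Purchasing will get that ratio and its interval, judged against the difference our assays can tolerate. If the interval is too wide to decide, I will add independent cultures, since failing to detect a difference would not establish that the beads are equivalent.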